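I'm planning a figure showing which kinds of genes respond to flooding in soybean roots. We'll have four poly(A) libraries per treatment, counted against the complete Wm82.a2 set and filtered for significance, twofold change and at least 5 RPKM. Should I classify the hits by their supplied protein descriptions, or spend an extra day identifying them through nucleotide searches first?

Sorting by protein description takes for granted that everything on the list makes a protein. A catalogue can hold many pieces of something else under unrelated labels. When that one thing varies, all its pieces change, and the labels conceal their common origin.

That is a known problem in Wm82.a2, where dozens of ribosomal DNA segments have ordinary gene identifiers and may have blank or misleading descriptions. If flooded roots give libraries with less rRNA, possibly just from different carryover, those models can pass all your filters as downregulated. They could fill a quarter to a third of that side of the figure. You might report a large class of unknown flood-repressed genes, while every real category's share shrank.

Take the extra day, and search the whole transcript set against nuclear and organellar rRNAs. About 90% identity over 100 bases is a reasonable, though unvalidated, starting threshold, so examine close calls yourself. Take the matches out before normalization and testing. Keep ribosomal protein genes in, under their own heading, because they produce real mRNAs. State the up and down totals with and without the rDNA models, and calculate the figure's percentages from the list without them.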